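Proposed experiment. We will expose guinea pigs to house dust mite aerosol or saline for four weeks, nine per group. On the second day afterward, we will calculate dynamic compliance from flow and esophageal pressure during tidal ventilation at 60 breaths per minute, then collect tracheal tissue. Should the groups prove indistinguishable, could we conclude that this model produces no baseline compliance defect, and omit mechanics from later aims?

Reviewer's comment. A decision about the entire operating range would rest here on a test confined to ordinary, light demand. A system can behave almost normally under light demand despite having lost much of its capacity, because the test never calls on what is missing.

Tidal breaths use only a small share of lung volume, and begin from whatever air remains after expiration. In these respects they resemble oscillometry. Any resulting error would probably be toward finding nothing, and the later aims would lose a potentially sensitive endpoint.

Mite-exposed mice give reason for concern. Their compliance appears about 3% low by oscillometry and 6% low by partial loops, yet is about 35% low by full-range maneuvers from degassed lungs. A uniform starting volume is the probable explanation. Whether guinea pigs behave similarly needs testing, but a tidal null cannot establish normal compliance.

Please add a pilot in which tidal recording is followed by terminal degassing under deep anesthesia, using pure oxygen ventilation and then airway occlusion. Record a slow, complete inflation and deflation, and fit one linear deflation window in all animals. The mouse limits of 40 and −10 cmH₂O will need validating for this species, as will the completeness of degassing. A hidden deficit should appear as a shallower full-range slope despite similar tidal values. Keep mechanics in the later aims until that has been checked.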